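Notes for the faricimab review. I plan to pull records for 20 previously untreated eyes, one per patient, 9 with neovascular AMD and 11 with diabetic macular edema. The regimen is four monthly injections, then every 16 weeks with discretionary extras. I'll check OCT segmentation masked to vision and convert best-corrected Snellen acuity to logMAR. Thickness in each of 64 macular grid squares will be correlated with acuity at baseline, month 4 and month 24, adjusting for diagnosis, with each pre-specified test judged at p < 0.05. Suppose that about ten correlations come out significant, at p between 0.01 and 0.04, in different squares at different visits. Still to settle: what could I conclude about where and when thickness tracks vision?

Let's count the tests first. With 64 squares at three visits, we have 192 correlations. If thickness were unrelated to vision everywhere, we'd expect 192 × 0.05, or about ten, to reach significance. That is just what we've found, and pre-specifying the tests doesn't change it. Neighbouring squares are correlated, which makes the chance count more variable but leaves its expectation unchanged.

Could some be real? Possibly, but we'd expect a strong relationship to cluster near the fovea and recur across visits. Ours move around, and none approaches the Bonferroni threshold of about 0.00026 or survives a 5% false discovery rate correction.

We also can't turn this into evidence of no relationship. With 20 eyes and adjustment for diagnosis, we need a partial correlation of roughly 0.46 just to reach p < 0.05, so moderate associations could easily be missed.

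We therefore couldn't identify any place or time at which thickness tracks vision, because the pattern is what chance would give. Before pulling the records, we should make central subfield thickness against acuity the primary analysis, with one visit or one repeated-measures model. The full grid can be exploratory, showing all coefficients with a permutation correction that keeps each eye's map intact.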